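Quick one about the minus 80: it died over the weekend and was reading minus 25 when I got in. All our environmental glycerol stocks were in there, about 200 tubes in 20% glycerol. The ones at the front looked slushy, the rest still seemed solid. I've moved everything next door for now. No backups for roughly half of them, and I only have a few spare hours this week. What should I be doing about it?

Most of your stocks should be recoverable. Glycerol at 20% is partly liquid at minus 25, so slush is expected, and most bacteria survive one warming with some loss of viability. I'd keep them at minus 80 and spend your hours on the ones without backups.

1. Today, photograph the boxes and note which tubes were slushy or at the front. Save the temperature log if there is one, report the fault, and confirm you can keep the borrowed space.

2. Rank the tubes without backups. Start with slushy ones, anything essential to current work, and known fragile or slow growers. Set aside any mixed communities and leave them frozen, because regrowing changes their composition.

3. In one session, streak the top 20 to 30, plus about five that stayed solid for comparison. Label plates first, keep the tubes on dry ice, and scrape the surface without thawing. Use each strain's usual medium and temperature, without antibiotics. Half a plate each saves agar, unless they swarm.

4. Allow up to twice the usual incubation time, as stressed cells start slowly. If the slushy ones grow well, the rest can reasonably wait a few weeks. If only those struggle, concentrate on the front rows. If both groups struggle, ask for help plating everything irreplaceable now.

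5. As strains recover, check that they look pure and make two fresh stocks, stored in separate freezers. Suspending a sweep of colonies directly in their usual broth with 20% glycerol saves a culture step. Keep the originals too.

6. For anything that fails, put a larger scrape into broth, trying half-strength nutrients at the usual salinity, and give it a week or two. Thawing and culturing the whole tube is the last resort.

Back up the remainder in batches over the next month or two. Before moving anything home, let the repaired freezer hold temperature for several days and fit an alarm that phones someone.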